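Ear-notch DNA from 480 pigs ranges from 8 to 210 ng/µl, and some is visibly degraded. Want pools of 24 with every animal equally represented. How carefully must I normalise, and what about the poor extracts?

Aim to get each animal within about 10 to 20% of its target mass. That is ample for finding carriers: one heterozygote in 24 contributes 2.1% of the alleles, and still gives 1.7% if underloaded by a fifth. For allele frequency estimates, aim for 10% and build each pool twice independently.

Measure the extracts in duplicate with a double-stranded DNA dye such as PicoGreen. If your figures came from absorbance, remeasure, because RNA and free nucleotides inflate them. Mix the stocks well first, as viscous DNA samples unevenly.

I'd take 100 ng per pig. Dilute the stronger extracts to 10 ng/µl in low-EDTA TE, recheck, and pool 10 µl of each, adjusting the volume for any more than 20% out. The weakest go in neat, at 12.5 µl for 8 ng/µl. That gives 20 pools of about 240 µl. Keep every transfer above 2 µl.

The degraded extracts matter more than small pipetting errors, because equal mass no longer means equal amplifiable copies. Run them alongside a dozen good extracts in a single-copy qPCR, at equal input and with an amplicon about the length of your assay's. Those within half a cycle of the good ones can go in as they are, which is often the case for targets under 150 bp. For those about a cycle late, double the amount. Re-extract anything much later, but first test a fivefold dilution: a shift well short of 2.3 cycles points to inhibition, which a cleanup should fix.

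If there is no tissue left, genotype the worst individually, or pool them together by amplifiable copies so that intact DNA cannot swamp them. If you are comparing groups, keep such pools within each group.

Save the normalised plates and lay them out with two rows per pool, so that following up a positive pool is a quick multichannel job.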